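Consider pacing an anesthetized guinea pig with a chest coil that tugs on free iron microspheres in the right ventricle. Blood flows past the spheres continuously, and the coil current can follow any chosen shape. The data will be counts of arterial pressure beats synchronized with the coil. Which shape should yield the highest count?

Each counted beat requires both particles and an effective stimulus. Maximizing retention addresses only the first. In rats at 5 Hz, quarter-strength holding current or 40 ms gaps leave enough particles but almost no capture. It follows that the stimulus takes priority, even if pacing lasts only seconds.

Guinea pigs may differ, so follow any alternative waveform with brief square pulses from zero, without reinjecting. Fading lowers the second count, so only a rise is conclusive. Otherwise, compare freshly loaded animals, checking the setup first if neither paces. Meanwhile, choose brief square pulses, with the field off for most of each cycle.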